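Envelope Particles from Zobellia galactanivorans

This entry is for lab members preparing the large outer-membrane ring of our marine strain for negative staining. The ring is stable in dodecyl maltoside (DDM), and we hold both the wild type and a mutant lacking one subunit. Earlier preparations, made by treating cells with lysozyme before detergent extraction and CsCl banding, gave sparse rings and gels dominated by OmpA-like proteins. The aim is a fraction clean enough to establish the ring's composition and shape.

The essential change is to digest the wall after extraction and then pellet again. Treating only intact cells apparently leaves peptidoglycan fragments that tie OmpA-like proteins into particles, which follow the ring through purification.

1. Lyse washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% DDM, nuclease and protease inhibitors. This dissolves membranes and exposes the wall.
2. Remove debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C to concentrate rings and wall fragments.
4. Resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C. **This step matters most**, because the enzyme can now reach its substrate. Try longer, cooler digestion if the ring degrades.
5. Repeat the high-speed spin and keep the pellet. Released proteins should remain in the supernatant.
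6. Resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and spin at about 215,000 × g for 17 hours in a small swinging-bucket rotor to separate by density.
7. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend to remove CsCl.
8. Examine fractions by SDS-PAGE and negative staining. Identify major bands by mass spectrometry, since contaminants can match subunits in size. If wall-binding proteins persist, revisit step 4 before adding a gradient.
9. Process the mutant too, because unrelated rings can copurify.
10. Compare DDM with 0.3% lauryldimethylamine oxide, since paired rings may be artificially stacked. Remember that loose inner-membrane partners may be missing.

The evidence for later digestion is qualitative and its mechanism is inferred, so run both orders on a split sample the first time.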